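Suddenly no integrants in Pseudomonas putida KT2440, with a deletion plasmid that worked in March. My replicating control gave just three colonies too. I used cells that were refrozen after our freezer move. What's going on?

The refrozen cells are almost certainly the problem. A replicating plasmid should give thousands of colonies or more in KT2440, so three means transformation efficiency has collapsed. Integration is several orders of magnitude rarer, so you would expect none even with a perfect deletion plasmid.

Make fresh cells on the day. Streak from your glycerol stock and grow a colony overnight in LB at 30°C. Pellet about 5 mL, wash two or three times in 300 mM sucrose at room temperature, and resuspend in 100 µL for one electroporation. Add about 500 ng of deletion plasmid in no more than 5 µL, and pulse in a 2 mm cuvette at 2.5 kV, 25 µF and 200 ohms. The time constant should be near 5 ms. Add 1 mL of LB immediately, shake for two hours at 30°C, then spin down and plate everything. Allow up to two days for colonies.

Alongside it, run 10 to 50 ng of the replicating control and a sample without DNA. Plate a dilution of the pulsed cells on plain LB too, since that will separate the remaining possibilities if it fails again.

Poor growth on plain LB, arcing or a short time constant points to salt carryover or wrong settings, so check the electroporator and add a wash. Good survival with few control transformants makes the selective plates the next suspect, so pour new ones with the antibiotic and concentration checked. If the control recovers but integrants do not, check the deletion plasmid by digest and make a fresh prep. Your fallback is triparental mating with a helper such as pRK600, provided the vector carries an oriT.

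I would discard the remaining refrozen aliquots and test any other competent cells that went through the move. If the KT2440 glycerol stock thawed as well, it will probably still streak out fine, but freeze a replacement from this week's culture.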